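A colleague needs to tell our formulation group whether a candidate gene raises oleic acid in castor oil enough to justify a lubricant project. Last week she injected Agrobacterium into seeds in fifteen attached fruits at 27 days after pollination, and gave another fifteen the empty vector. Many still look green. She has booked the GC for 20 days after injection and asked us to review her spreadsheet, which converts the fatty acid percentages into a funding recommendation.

The spreadsheet will probably have no data to convert. Green fruit in the first week is misleading, as castor seeds treated at 20–30 days are almost all lost by the twentieth day afterward.

She should restart with tagged fruits about 40 days old, when oil production peaks, checking spares for well-formed, oily endosperm that is not drying. Even then, 50–60% will probably abort. Dividing twelve usable fruits by 0.4 survival and an assumed 0.75 expressing gives 40 per group.

She should resuspend bacteria grown to optical density 0.2 in an equal volume of MS with 30 g/L sucrose and 100 µM acetosyringone. Each endosperm receives about 300 µL through a 0.33 mm needle, with a second hole as a vent. After 20 days, she should verify expression and compare both oil and abortion against age-matched empty-vector controls.

Her recommendation must allow for earlier oil diluting the effect. Because support for the timing is thin, piloting days 35, 40 and 45 through harvest would settle any doubt about her plants.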